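The tiny spontaneous voltage blips at a fly's nerve-muscle junction are supposed to be one vesicle each. I've been reading that in hyperexcitable mutants they're oversized, probably because several vesicles go off together. Use them as the unit for a stimulated response, and you calculate too few vesicles.

Then there are purified lentiviral vectors, which huddle in ordinary buffer, probably through envelope sugars. Light scattering reports the huddles as oversized particles, while plentiful serum disperses them, so batches need matching conditions to be compared. Both measurements go astray when the supposed unit is really a bundle.

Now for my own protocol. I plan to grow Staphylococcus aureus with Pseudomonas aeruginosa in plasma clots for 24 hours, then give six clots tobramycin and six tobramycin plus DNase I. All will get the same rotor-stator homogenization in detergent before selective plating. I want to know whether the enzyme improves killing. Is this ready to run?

My unit is the colony, and its founder could be a bundle too. If bundle size differs between conditions, identical handling won't make the numbers comparable. Staphylococcal clusters that survive the homogenizer correspond to the oversized blips, and DNase, like serum, can pull groups apart. But I'm putting my dispersant in only one arm. That arm will probably give more colonies per living cell, making killing look weaker.

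It isn't ready, then, because equal or higher counts with DNase wouldn't establish that it was useless. I need vehicle (V) and enzyme-only (E) arms beside antibiotic (A) and combination (C). In mean log10 counts, positive E − V would suggest dispersal. Negative (C − A) − (E − V) would support extra killing, provided dispersal inflates both pairs similarly. I'll also look at the homogenates. If they're unequally clumped, I'll wash out the drug, validate a harmless sonication on split samples from all four arms, and recount at matched particle size.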